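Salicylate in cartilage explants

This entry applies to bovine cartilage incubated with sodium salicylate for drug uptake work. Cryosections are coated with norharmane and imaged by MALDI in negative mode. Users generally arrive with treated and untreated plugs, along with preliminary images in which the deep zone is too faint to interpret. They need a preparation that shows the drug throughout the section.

1. Dry equal drops of 1 mM salicylate on untreated cartilage, three per condition. Crystals form differently on bare slides.
2. Prepare 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, adding peracetic acid at 0, 2, 3.5, 5 and 7 mM. Do not widen these intervals. Enhancement is slight at 1 mM, strongest around 5 mM and replaced by suppression at 10 mM, so coarse steps can conceal it.
3. Apply 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart. Hold these settings constant because they also affect crystallization.
4. Express average spot intensity at m/z 137.02 relative to plain matrix, which reveals losses as well as gains.
5. Examine crystals on the cartilage by polarized light or electron microscopy. A fine, continuous layer accompanies good response, whereas large, uneven grains suggest too much oxidant.
6. Adopt a finely crystalline condition that beats the control by more than replicate spread. Settle ties downward, because excess is costly. The optimum is not established for cartilage, so trust this check.
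7. Confirm the 137.02 to 93.03 transition, clean blanks and absence of spreading, since brighter images must still locate the right compound.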